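Dear student,

Someone studying narcoleptic mice would naturally assume that animals given only vehicle have their usual attacks. Yet fitting a brainstem cannula and infusing vehicle can almost abolish them, possibly through stress, so a drug that prevents attacks has little left to prevent. The means of delivery has already moved the outcome where the treatment was meant to take it. Now to your plan.

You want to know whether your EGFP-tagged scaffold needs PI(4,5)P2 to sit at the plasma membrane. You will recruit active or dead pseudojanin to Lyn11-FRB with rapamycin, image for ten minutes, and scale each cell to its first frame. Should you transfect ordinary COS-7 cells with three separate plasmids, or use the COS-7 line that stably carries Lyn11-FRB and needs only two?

In both versions, every cell carries the equipment, and whatever equipment does to all groups vanishes from their comparison. Your anchor is the cannula, and your dead enzyme is the vehicle. Lyn11-FRB can itself reduce a protein's membrane localization, though this is known for just one protein and is unexplained. Scaling would call the remnant 100%, and its feeble response could persuade you that the lipid is dispensable.

Take the ordinary cells, because they let you omit the anchor. Image the scaffold alone, with anchor and with everything, matching expression, total DNA and timing. Compare unscaled values of 100 × M/(M + C), where M and C are mean membrane and cytosolic intensities. If rapamycin then does little, express constitutively active 5-phosphatase IV for about 14 hours without the anchor, and compare with inactive enzyme and scaffold alone.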